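A plasmid encoding a bacterial antiphage defence can emerge from a standard cloning strain broken in a different place in each colony. Possibly the working system harms that host. A tolerant strain yields intact copies.

Likewise, bacteria stripped of a mutation needed to use a nutrient can regain growth after preculture with that nutrient, probably because compensating mutants multiply. Preculture on another nutrient can prevent this. In both cases, preparatory growth seems to favour escape from the intended genotype.

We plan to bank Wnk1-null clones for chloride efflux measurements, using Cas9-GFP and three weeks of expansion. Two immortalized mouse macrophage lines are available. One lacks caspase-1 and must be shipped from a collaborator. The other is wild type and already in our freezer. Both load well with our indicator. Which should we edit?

Expansion is our preparatory growth, and the wild-type line is the intolerant host. Its nulls probably die through NLRP3 activation, leaving only clones that retain WNK1. Lines missing caspase-1, ASC or NLRP3 give about one null per five clones.

1. Order the caspase-1-deficient line, since efflux measurements don't require an inflammasome.
2. Target Wnk1 exon 1, sort fluorescent cells and screen 30–40 clones.
3. Confirm nulls by sequencing and immunoblot, and bank controls from the same parent.
4. For experiments requiring the inflammasome, expand floxed Wnk1 CreERT2 cells instead, add 4-hydroxytamoxifen for 48 hours and assay without cloning.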